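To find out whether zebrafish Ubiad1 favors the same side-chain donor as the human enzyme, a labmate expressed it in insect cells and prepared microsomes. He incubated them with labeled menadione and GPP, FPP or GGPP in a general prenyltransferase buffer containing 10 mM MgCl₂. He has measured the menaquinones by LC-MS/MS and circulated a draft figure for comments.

The figure may partly reflect his buffer. With human UBIAD1 microsomes, GGPP yields most product without added magnesium, whereas GPP and FPP yield more as it approaches 30 mM. Routine supplementation thus flatters short donors. Even the human findings vary between labs, so he must test the fish enzyme directly. He should locate its pH optimum, then try 0, 0.1, 1, 10 and 30 mM MgCl₂ with every donor, keeping supplements only where they help. The revised figure should show common-buffer and best-condition rates, each labeled with its magnesium concentration.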